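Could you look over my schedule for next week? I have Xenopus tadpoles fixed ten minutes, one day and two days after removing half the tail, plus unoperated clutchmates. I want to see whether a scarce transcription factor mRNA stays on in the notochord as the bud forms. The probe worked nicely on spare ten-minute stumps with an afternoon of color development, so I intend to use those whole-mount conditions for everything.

Add a pilot on spare one- and two-day tails, and allow an extra day for color. Your trial used notochords that were still open to the solutions. The older ones have skinned over, so the same conditions could make a persistent transcript seem to vanish.

In the pilot, use a 15-minute proteinase K digestion, trying concentrations around 10 µg/mL at room temperature. Time each PBS wash, containing 0.2% Tween, at 10 minutes. Budget about 24 hours for BM Purple with levamisole, and end sooner if sense-probed siblings turn dark. Adopt whichever concentration shows the covered notochord while leaving the bud and its epithelium whole.

For the main run, divide the ten-minute stumps between your original and longer protocols as positive controls. Do not stop the other vials when these look finished. Also snip the tails of some already fixed clutchmates, which will tell you whether the message was there without injury.

This schedule has been tried on few genes and may not level out penetration. Use it to detect expression, and test any apparent change in level by probing sections.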